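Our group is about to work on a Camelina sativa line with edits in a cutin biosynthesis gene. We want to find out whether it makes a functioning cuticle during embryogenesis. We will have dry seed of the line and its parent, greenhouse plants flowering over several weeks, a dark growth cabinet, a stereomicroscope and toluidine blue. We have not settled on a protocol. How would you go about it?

You are asking about one period in the life of a surface that keeps developing. With anything of that kind, the sampling time helps to decide the answer. Too early, even a normal specimen does not yet work, and too late, you include faults acquired afterwards.

Arabidopsis shows both problems. Its wild-type embryos look covered by heart stage but only start keeping dye out around mid torpedo. Its dark-grown mutant seedlings can leak despite normally staining embryos, possibly through the strain of rapid elongation. I would suspect the same in Camelina, though I cannot promise it. Young embryos could hide your defect, while seedlings could make a later failure appear embryonic.

I would stain embryos dissected from the greenhouse plants. Tag flowers on opening and run an age series of the parent, starting with one minute in 0.05% toluidine blue plus 0.4% Tween 20 and five rinses in water. That recipe may need adjusting for Camelina. The series should reveal an age when embryos are full-sized, not yet dry, and largely unstained. If it does not, check dissection injury and staging before proceeding. Compare many intact embryos of both lines at that stage, and stain seedlings separately. If only the seedlings leak, report evidence of failure after germination.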